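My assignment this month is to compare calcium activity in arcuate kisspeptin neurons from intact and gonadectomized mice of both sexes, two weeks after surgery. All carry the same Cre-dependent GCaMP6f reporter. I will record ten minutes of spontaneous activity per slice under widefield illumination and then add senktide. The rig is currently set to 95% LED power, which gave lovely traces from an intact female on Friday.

That power could clip the gonadectomized responses. Those slices may rest severalfold brighter despite the constitutive promoter, similar indicator protein and no increase in event frequency. The size is uncertain, so I will try senktide on intact and gonadectomized slices before committing.

If one setting cannot capture both, I will lock exposure and gain and adjust the LED until baseline histograms agree, starting with their 90th percentiles below about 30% of camera range. Then I will verify that peaks stay unsaturated and note measured power, since matching hides the biological difference.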